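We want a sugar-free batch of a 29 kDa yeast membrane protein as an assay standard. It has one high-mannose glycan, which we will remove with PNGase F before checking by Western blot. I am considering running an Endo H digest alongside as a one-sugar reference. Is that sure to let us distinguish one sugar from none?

No, because separation depends on the protein and gel. Without that reference, though, you could credit the blot with excluding a sugar it cannot resolve. An Endo H product can run slightly above a PNGase F product, probably owing to its leftover GlcNAc, or possibly to the aspartate that PNGase F creates. This rests on limited evidence from fly rhodopsin and may not hold for your protein. Run both completed digests in matched buffers beside a mixture of the stopped reactions, in duplicate, and look for a doublet. If none appears, certify the batch by mass spectrometry.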